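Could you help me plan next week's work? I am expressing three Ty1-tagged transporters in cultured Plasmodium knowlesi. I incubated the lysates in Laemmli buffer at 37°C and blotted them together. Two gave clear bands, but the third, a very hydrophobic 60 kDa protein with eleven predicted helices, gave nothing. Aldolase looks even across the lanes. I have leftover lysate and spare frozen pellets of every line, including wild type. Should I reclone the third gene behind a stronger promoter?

Hold off on cloning until you have blotted a sample prepared at room temperature. Avoiding boiling was sensible, but 37°C can still erase the band of a very hydrophobic protein. Your other transporters cannot rule this out, since tolerance differs between proteins, and aldolase only shows that you loaded comparable material. For now, call the third line unconfirmed.

Here is what I would do.

1. Thaw a spare pellet of that line and one of wild type. Leave the old lysate aside, as the protein may have aggregated permanently.
2. Treat the washed pellets with DNase I before they meet SDS, or the unheated samples will be stringy.
3. Mix each with an equal volume of 2× Laemmli buffer at room temperature, reaching 2% SDS and 5% β-mercaptoethanol.
4. Split each mixture straight away. Give one tube about 45 minutes on the bench and its partner the same time at 37°C. The bench tube is the one to keep if you are short of material.
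5. Run equal loads next to each other, including both wild-type samples, and add a long exposure. Use whichever treatment gives the clearest band that wild type lacks.

A specific band around 45–48 kDa could be your intact protein, because membrane proteins can migrate 20–25% below prediction. If you see one at double the expected mass, take a separate aliquot to 80–85°C. A dimer is likely if the upper band goes and the monomer stays.

I cannot promise a rescue. Support for this effect is thin, and aggregation is an unproven explanation, but one gel will test it for your protein. If the bench sample is also blank, proceed to immunofluorescence, different extraction or transfer conditions, and checks of the plasmid and transcript. For future transporters, put both temperatures on the very first gel.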